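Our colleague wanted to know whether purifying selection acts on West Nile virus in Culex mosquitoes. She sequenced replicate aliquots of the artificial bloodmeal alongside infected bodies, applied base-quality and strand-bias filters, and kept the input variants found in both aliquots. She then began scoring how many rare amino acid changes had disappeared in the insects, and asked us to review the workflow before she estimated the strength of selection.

Bloodmeal reads are copied from RNA that has sat in blood, where guanine may oxidize and be read as U. Such errors can pass her filters and recur throughout a batch, then look like mutations purged by selection.

She should first tabulate all twelve substitution types in genome orientation for meals and bodies. If scattered, rare G>U calls are enriched only in meals, she should sequence the blood-free stock as her baseline and estimate selection with and without G>U throughout. The mechanism remains unproven, and comparable spectra would call for no correction.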